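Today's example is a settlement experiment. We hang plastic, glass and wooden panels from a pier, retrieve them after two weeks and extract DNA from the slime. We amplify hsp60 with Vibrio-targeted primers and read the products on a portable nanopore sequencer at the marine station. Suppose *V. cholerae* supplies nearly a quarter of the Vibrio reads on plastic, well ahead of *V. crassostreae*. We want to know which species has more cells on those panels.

You cannot take that ranking at face value, because whichever sequencer you use, it reads what extraction and PCR delivered. With this marker, *V. cholerae* and *V. vulnificus* tend to be overrepresented. A quarter of the reads may mean only around an eighth of the cells, although the exaggeration shrinks when efficient amplifiers dominate. *V. crassostreae* can be underrepresented severalfold, so our apparent runner-up might be the winner.

Why does this happen? The two inflated species carry hsp60 on each of their two chromosomes. That may be part of it, but it cannot account for the whole range among species, and primer affinity may also contribute. We therefore have to measure the yield per cell.

Begin by collecting hsp60 sequences from genomes, trimming them to the amplicon and labeling both copies. Next, discard off-target sequences, which may be most of your run. Try 90% identity to a Vibrio reference, since looser cutoffs let in *Photobacterium*, and check that this suits your read accuracy. Classify what remains, adding the two copies together for each species.

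Now prepare an even mixture and some uneven mixtures of counted cells of the main species. Take them through the same extraction, PCR and sequencer as the slime. In the even mixture, divide each species' read share by its cell share, and call that efficiency e. For a panel with read shares r, the cell shares are p_i = (r_i/e_i) / Σ(r_j/e_j). Where a species has no measured efficiency, try a range and report an interval.

Then see whether the formula recovers your uneven mixtures. What it misses tells you your uncertainty. Replicate panels cannot do that job, because they share the bias. Also measure total Vibrio by qPCR, since sparsely colonized panels give few usable reads.

Remember that the sizes I gave have narrow support and are unverified in field samples. Different primers, strains, cycling or neighbors could even reverse the effect, so let your own mixtures decide.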